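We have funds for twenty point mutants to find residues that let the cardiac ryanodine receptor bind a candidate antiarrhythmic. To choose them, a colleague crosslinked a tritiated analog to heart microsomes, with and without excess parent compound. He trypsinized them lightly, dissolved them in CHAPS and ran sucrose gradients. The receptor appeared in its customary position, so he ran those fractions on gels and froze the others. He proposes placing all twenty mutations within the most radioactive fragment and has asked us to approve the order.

The order should wait until he has accounted for label outside the peak. His fragment is the strongest among those that stayed with the receptor, but a nicked receptor can lose a heavily labeled domain in detergent. Normal sedimentation does not exclude this. At similar shape and density, the rate varies as mass to the two-thirds power, so losing an eighth of the mass slows it by less than a tenth. The evidence for such shedding is narrow, but his frozen fractions allow a direct check.

1. Assemble matched gradients of undigested receptor and of digests labeled with and without competitor. Examine every fraction and pellet on gels for protein and tritium.

2. Identify competable bands at every depth by mass spectrometry or N-terminal sequencing. This matters most near the top, where a receptor fragment could be dismissed as part of the abundant calcium pump. Competition alone cannot identify it.

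3. Label and digest purified receptor, then load it without fractionation. Labeled bands seen here but absent from the peak suggest shedding, although purification may change labeling or cleavage.

4. Wherever each fragment lies, subtract its label-to-stain ratio with competitor from the ratio without it to obtain specific labeling per unit mass.

5. For shares, add each fragment's competable counts across the gradient, first dividing each measurement by the proportion loaded. Check the receptor total against undigested material. If shed regions hold a fraction f of the label, his peak-only shares must be multiplied by (1 − f).

6. Map precursors with their products, and use overlapping unlabeled fragments to trim the candidates. Leave margins around ends estimated from gel mobility.

He should then distribute the mutants among all convincingly labeled regions. Distant segments can form one pocket, and the strongest signal may reflect efficient crosslinking rather than importance for binding.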